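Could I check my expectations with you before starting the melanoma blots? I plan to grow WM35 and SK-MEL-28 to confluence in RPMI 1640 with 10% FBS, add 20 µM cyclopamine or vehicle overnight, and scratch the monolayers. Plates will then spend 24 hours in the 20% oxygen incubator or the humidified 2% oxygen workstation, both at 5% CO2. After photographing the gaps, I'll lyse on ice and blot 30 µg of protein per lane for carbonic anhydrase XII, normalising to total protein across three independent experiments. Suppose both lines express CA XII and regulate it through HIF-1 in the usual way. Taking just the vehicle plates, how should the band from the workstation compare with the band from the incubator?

The workstation band should be stronger than the incubator band in both lines. At 20% oxygen, prolyl hydroxylases mark HIF-1α for VHL-dependent destruction. As oxygen falls they slow down, so HIF-1α accumulates and drives CA XII expression.

Is 2% low enough, though? To miss the response, the cells would have to keep degrading HIF-1α nearly as fast as they do in air. It typically starts accumulating below roughly 5% oxygen, and 2% is well within the responsive range. Your confluent monolayers also consume oxygen beneath unstirred medium, so they will see less than the workstation setting. Even allowing a few hours for the medium to equilibrate, that leaves most of a day to make protein. CA XII is also fairly stable, so the increase will survive a brief spell in air for photography and lysis.

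The size of the increase will depend on each line's baseline, so I wouldn't predict an exact fold change. Expect a band in the incubator samples and a darker one at 2%, after normalising to total protein.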